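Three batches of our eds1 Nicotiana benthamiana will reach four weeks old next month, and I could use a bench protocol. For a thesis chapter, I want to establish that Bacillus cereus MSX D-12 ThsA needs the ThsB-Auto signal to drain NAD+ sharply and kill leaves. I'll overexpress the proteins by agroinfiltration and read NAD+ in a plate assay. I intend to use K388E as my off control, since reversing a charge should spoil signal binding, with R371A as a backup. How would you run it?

Replace both off controls. In this system, K388E and R371A deplete more NAD+ than unstimulated wild type without any ThsB, and R371A visibly kills tissue in about five days. Using either as the baseline would understate the signal's effect. K388A and E403A also have excess activity, so they are no substitute.

Build catalytically dead ThsA N112A and inactive ThsB-Auto E85Q, then proceed as follows.

1. Induce your Agrobacterium cultures for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone.
2. On 4- to 5-week-old plants, infiltrate separate patches with wild-type ThsA, N112A, empty vector and the positive control SARM1-TIR at OD600 0.80, including p19 at 0.05. Give any pocket mutant you want to characterize its own patch, without ThsB.
3. Infiltrate three pairs at 0.40 per strain: wild type with ThsB-Auto, wild type with E85Q, and N112A with ThsB-Auto. These answer your thesis question.
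4. At 40 hours, freeze and homogenize three 6-mm discs per sample. Add 300 μl cold lysis buffer, spin at 5000 rpm for 5 minutes at 4°C, dilute 1:3 and assay NAD+.
5. Score death at days 5–6, and run the whole comparison on each of your three batches.

Judge any new pocket mutant against wild type alone, which lowers NAD+ mildly. Greater depletion disqualifies it as a negative control, even if the patch stays green. One that passes must still accumulate and fail to respond to ThsB-Auto before you call it signal-blind.

Expect sharp depletion and death from the active pair, and no death from either control pair. That establishes the need for both catalytic activities, though it does not show that the signal acts through the pocket. Build the chapter's figure around those three pairs, labeling wild type with E85Q as the no-signal control and N112A with ThsB-Auto as the NADase-negative control.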